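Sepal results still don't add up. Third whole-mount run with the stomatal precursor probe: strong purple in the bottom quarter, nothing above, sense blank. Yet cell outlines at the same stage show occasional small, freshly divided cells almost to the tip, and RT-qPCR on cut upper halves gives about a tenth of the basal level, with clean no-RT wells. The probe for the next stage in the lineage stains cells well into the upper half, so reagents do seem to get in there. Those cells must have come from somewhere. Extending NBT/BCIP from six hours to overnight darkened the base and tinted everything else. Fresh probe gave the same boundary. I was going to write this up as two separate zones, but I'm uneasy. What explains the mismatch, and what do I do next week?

Most likely the upper sepal has scattered precursors that your stain misses, so hold off on two zones. NBT/BCIP can miss isolated cells, probably through lower sensitivity, shortening the domain and hiding overlap with the next stage. A tenth of the basal signal fits rare or weakly expressing cells, and longer development raises background too. Alternatively, expression there is brief and largely over by this stage, leaving the later cells behind. Poor access is less likely given your other probe, although an abundant target can mask it.

Next week I'd do the following:

1. Detect your existing probes by tyramide-amplified fluorescence, quenching endogenous peroxidase first. Separate sepals for each probe will show whether the zones overlap. Stain walls with 1% Calcofluor White in ClearSee for two days, then take confocal stacks from base to tip. Avoid dyes overlapping chlorophyll.
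2. Run your existing probe on two or three younger stages alongside the current one. Distal staining that retreats with age supports timing.
3. Include sepals cut across the upper half. Signal confined to the cut edge, absent with sense probe, suggests you need more permeabilisation.
4. Score about a dozen sepals per stage for clustered fluorescent dots within epidermal cells, using the base as a positive control and sense probe for background.

Weak signal in small distal cells would support one graded zone. If fluorescence is blank there, try HCR (20 or more probe pairs if length allows) or sections, or follow a precursor reporter live, since fresh divisions alone don't establish stomatal identity. For now, describe expression as strongly enriched at the base.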